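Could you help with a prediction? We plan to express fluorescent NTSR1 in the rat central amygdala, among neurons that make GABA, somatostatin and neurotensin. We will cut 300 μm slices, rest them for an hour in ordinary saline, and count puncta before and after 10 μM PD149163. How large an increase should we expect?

Possibly a misleadingly small one, because you are adding a signal that the tissue can make. Whatever response it has already evoked is unavailable to your drug. A nitric oxide donor, for instance, depolarizes isolated snail neurons but barely moves them in the ganglion until local nitric oxide production is inhibited.

Here, cutting could spill neurotensin from neighbouring cells, leaving more puncta and fewer surface receptors at baseline. You might then call a responsive receptor sluggish. This probably happens in mouse midbrain. For rat amygdala it is a suspicion, and I can't give you a size.

Borrow the midbrain remedy: recover and hold slices in 1 μM SR48692, withdrawing this reversible antagonist only for imaging. In that tissue, carryover doesn't prevent a clear response to your agonist dose after a drug-free baseline. Pilot it against ordinary recovery, imaging every 15 minutes for an hour. If I am right, protected slices should start with fewer puncta and gain more. If their membranes are well labelled but they respond slowly, lengthen the washout.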